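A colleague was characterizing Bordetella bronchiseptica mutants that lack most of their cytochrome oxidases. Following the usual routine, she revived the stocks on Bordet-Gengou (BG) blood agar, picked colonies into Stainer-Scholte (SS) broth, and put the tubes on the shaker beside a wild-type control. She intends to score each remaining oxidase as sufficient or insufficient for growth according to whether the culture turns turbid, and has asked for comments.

A clear tube would not justify a score of insufficient. The strain retaining only Cta1 stays clear when handled this way, although it grows much like wild type if it first forms colonies on SS agar. A healthy wild-type control gives no warning, since wild type tolerates direct transfer.

She should make solid SS with about 1.5% agar and her usual supplement, restreak each strain once from BG, and incubate at 37°C until colonies can be picked. Cells then meet the defined nutrients before they have to cope with liquid. Next, she should start broths at equal density from both kinds of plate, including wild type, with at least three independent cultures each.

If a mutant grows only from SS agar, its previous medium is the likely explanation. She should not assume that it acquired a suppressor, although sequencing it against its parent will check this. If neither inoculum grows, a real defect in that broth becomes plausible.

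The effect is known only qualitatively, in the Cta1-only background, so her other mutants each need this test.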